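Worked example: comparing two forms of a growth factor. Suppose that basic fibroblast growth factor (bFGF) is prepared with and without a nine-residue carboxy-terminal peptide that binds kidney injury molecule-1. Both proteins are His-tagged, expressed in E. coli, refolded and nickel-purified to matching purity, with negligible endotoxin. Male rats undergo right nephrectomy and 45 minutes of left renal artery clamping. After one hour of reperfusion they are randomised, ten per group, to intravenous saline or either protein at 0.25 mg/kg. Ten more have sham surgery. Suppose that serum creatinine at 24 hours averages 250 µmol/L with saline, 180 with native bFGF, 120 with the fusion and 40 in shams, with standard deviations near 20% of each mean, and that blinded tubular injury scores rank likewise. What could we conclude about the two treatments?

I'll start with the size of the differences. Native bFGF lowers creatinine by 70 µmol/L relative to saline, and the fusion lowers it by a further 60. With standard deviations of about 50, 36 and 24 and ten rats per group, those differences have standard errors of roughly 19 and 14, so both are well clear of the scatter. The blinded histology agrees, which makes a change in creatinine production or hydration an unlikely explanation.

Could the added peptide change the protein's folding or receptor binding? Nine residues at a terminus will probably leave the folded core intact, although matching purity doesn't guarantee matching activity after refolding. To explain the whole advantage, the peptide would have to raise activity enough to nearly double the creatinine reduction, whereas I'd expect such an addition to be neutral or slightly harmful. More importantly, greater potency would be a property of the fusion itself. It would change my explanation of why that treatment works better, while leaving the comparison standing.

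I also wonder about dosing by mass. The peptide adds roughly 1 kDa to a protein of about 18 kDa, so the fusion group receives around 5% fewer molecules. That is small, and it works against the observed advantage.

I would conclude that both proteins reduce early ischaemic kidney injury in these male rats, and that the fusion protects better at 0.25 mg/kg. Its 24-hour creatinine is a third lower than with native bFGF, a difference of 60 µmol/L with a rough 95% interval of 30 to 90. Native bFGF removes about 33% of the excess over sham and the fusion about 62%, so neither restores normal function. Targeting through kidney injury molecule-1 is a plausible reason, but establishing that mechanism would take kidney uptake measurements, a potency comparison and a scrambled-peptide control.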